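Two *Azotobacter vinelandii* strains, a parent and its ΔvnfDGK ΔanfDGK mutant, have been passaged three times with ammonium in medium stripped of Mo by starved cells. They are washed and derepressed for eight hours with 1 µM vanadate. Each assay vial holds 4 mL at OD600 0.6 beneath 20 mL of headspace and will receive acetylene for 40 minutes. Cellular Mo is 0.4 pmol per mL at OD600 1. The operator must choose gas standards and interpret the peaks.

**1. How much ethylene should the mutant's standards cover?**

They should cover parent-level production. Use a provisional rate of 1.8 nmol/min/mL at OD600 1. Headspace ppm is approximately 25 × rate × OD600 × culture volume × minutes / headspace volume, giving 25 × 1.8 × 0.6 × 4 × 40 / 20, or about 220 ppm. Trace standards chosen for an inactive strain would fall far short. This rate has little independent confirmation, so check it with a pilot vial.

**2. How much ethane is likely, and what would it mean?**

Expect around 0.6% of the ethylene in either strain, a little over 1 ppm. Inject 500 µL onto Porapak N at 60°C and compare with a cell-free blank. Finding ethane would not establish that Vnf or Anf proteins are present. The mutant keeps its FeV-co biosynthesis genes and amasses NifDK, which plausibly uses that cofactor, although insertion is unproven.

**3. Could the remaining Mo account for such output?**

At typical turnover it could not. Each pmol supports roughly 0.2 nmol/min, so 0.4 pmol provides about 0.08 nmol/min, less than a twentieth of the predicted rate.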